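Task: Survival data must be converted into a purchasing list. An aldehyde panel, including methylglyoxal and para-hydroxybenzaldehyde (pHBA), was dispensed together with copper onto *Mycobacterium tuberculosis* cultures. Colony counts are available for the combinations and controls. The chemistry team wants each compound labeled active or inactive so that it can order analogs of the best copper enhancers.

Likely trouble: The labels would describe simultaneous addition only. That timing reveals sensitization by methylglyoxal, but pHBA appears protective under it and sensitizes when given 24 hours before copper. Moving the whole panel to pretreatment would misclassify methylglyoxal, which then protects. Either way, a useful family could go unordered.

Remedy: Retest every compound at a nontoxic dose, with 24-hour pretreatment and simultaneous addition in parallel. Use several copper concentrations and give each schedule time-matched untreated, copper-only and aldehyde-only controls. Plate from undiluted through about 10⁻⁶, treating counts below detection as bounds. Wherever copper alone leaves countable survivors, calculate:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

Send the chemists one column per schedule. Do not average them, since sensitization (negative) and protection (positive) can cancel. Label a compound active if either column is reproducibly negative.

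Limits: The reversal is known for just two aldehydes in one cultured strain background, and the strength of protection is uncertain. Test the purchased analogs both ways too.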